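Dear student,

At a glance, dark cells in a culture given a fluorescent virus look uninfected. But when that virus fuses and kills cells, the dying ones lose their glow, and some stay attached. The most advanced infections get scored as none at all.

Likewise, inflamed normal macrophages can seem to make no more mitochondrial oxidants than mutants that resist bursting, because burst cells stop adding to the well's fluorescence. The mechanisms differ, but each time the condition being tested removes the signal used to judge it.

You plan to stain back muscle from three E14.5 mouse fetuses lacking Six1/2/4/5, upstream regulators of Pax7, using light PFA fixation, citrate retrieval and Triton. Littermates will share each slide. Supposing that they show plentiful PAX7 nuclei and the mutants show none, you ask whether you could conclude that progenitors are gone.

You could say only that none were detected. Your cells needn't be dying or bursting to go dark: the deletion probably leaves less PAX7 in each, so a depleted population would pass for an absent one.

However well it stains littermates, this protocol misses the mutant cells. Fortunately, limited experience offers a remedy. Immerse sections in acetone at −20°C for 10 minutes, air-dry for another 10, and then block. Try this with and without citrate on mutant back muscle, keeping no-primary controls, and process both genotypes the better way. If you still find nothing, check MYOD, myogenin or a lineage reporter before writing "absent".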